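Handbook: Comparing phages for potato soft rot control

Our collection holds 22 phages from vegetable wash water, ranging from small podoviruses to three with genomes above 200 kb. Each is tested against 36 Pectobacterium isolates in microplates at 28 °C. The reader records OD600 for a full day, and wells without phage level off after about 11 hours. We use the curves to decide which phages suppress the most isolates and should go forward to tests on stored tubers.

The controls level off at 11 hours, but a collection this varied may contain phages that only begin clearing cultures after that. The conventional virulence index stops at the control's plateau, so it would score them as inactive, however many isolates they eventually suppress.

1. **Fix the scoring window at 0–24 hours after infection for every pair.** This choice matters most, because lysis outside the window earns no credit.
2. **Start all wells alike.** Infect 200 µL of exponential culture at OD600 0.1 with about 0.1 phage per cell, and read every 15 minutes. Include replicate uninfected wells for each isolate, since isolates grow differently.
3. **Calculate R = infected area under the curve / same-isolate control area.** Count R below 0.8 as susceptible. This is a working threshold, so make sure variation among controls does not reach it.
4. **Record speed in its own column.** Use the first time the cumulative area ratio drops below 0.8. This keeps a slow phage from being mistaken for a narrow one.
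5. **Rescore at the control's plateau and plot pairs whose calls change.** A gained hit at 24 hours suggests late lysis, while a lost hit suggests regrowth. If infected wells are still falling relative to controls at the end, pilot a longer run.
6. **Plate dilutions to confirm hits.** Prefer purified phage, because lysates can carry other antibacterial agents. Try 0.3% top agar before rejecting a hit, as jumbo plaques may be invisible at 0.5%.
7. **Choose phages that cover one another's gaps, including slow ones.** Sequence them early to exclude temperate phages.

The evidence for late lysis is limited to a couple of related Pseudomonas jumbo phages, and 24 hours is a practical choice without being a proven optimum. Step 5 shows whether the window matters for our collection.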